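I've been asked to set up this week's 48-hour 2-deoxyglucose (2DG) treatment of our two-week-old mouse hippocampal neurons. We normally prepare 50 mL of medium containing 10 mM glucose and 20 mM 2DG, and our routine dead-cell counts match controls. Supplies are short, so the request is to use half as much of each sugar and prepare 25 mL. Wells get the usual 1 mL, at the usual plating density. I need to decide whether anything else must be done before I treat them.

Halving both sugars would worry me if it lowered their concentrations. Even at a steady 1:2 ratio, neurons die more as glucose falls, and a level they tolerate alone can become inadequate with 2DG present. But half the sugar in half the volume is still 10/20 mM. Volume per well and density are unchanged too, so each neuron has the same supply as always. This is just a smaller batch, and it needs no new titration. I'll make the 25 mL and treat as usual, alongside our normal controls.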